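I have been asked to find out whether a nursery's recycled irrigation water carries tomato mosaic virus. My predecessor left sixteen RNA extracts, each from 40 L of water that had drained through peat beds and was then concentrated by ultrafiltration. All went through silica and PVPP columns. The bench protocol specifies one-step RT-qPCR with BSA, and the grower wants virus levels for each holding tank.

Peat means humics, and some may have survived both columns. BSA alone could leave reverse transcription badly inhibited, making a contaminated tank look clean. I'll add T4 gene 32 protein at 25 ng/µL alongside 400 ng/µL non-acetylated BSA, in standards too. It may recover several cycles where BSA recovers one at most. The evidence is sparse and mixed, so I'll first spike this virus's RNA into extracts and water, with and without the protein, and compare delays, allowing for native virus. Extracts still over two cycles late will need dilution or further cleanup.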